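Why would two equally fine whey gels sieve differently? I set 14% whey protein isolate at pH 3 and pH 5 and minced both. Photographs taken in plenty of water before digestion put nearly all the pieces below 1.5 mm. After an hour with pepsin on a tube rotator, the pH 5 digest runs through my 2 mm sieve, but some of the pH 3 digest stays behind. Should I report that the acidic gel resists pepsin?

Not yet. Whey mince set at pH 3 is sticky and can form clumps that survive rotation, which your diluted, undigested pictures would miss. Gently empty a separate digestion tube into a dish and photograph it straight away without adding anything. Tilt it to identify clumps, measure each whole as d = 2√(area/π), then disperse and photograph again. Objects above 2 mm that fall into smaller pieces point to clumping. This check is unvalidated, so run your pH 5 gel alongside, and measure free amino groups before claiming pepsin resistance.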